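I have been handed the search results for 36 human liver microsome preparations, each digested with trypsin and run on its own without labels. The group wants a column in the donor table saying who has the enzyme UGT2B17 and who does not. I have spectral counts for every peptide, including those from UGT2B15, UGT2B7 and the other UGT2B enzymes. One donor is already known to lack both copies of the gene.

I should check that donor first, because in families this similar, negatives can yield several "unique" peptides. Accepting two could overcall presence, while demanding zero might leave nobody absent.

I'll keep peptides exclusive to UGT2B17, pool the residues they cover across donors, and plot each donor's percentage of that pool against mean counts for those peptides. Nearly complete and strong means present, patchy and faint means probably absent, and anything else stays unresolved. I'll confirm some by genotyping.

Mixed tandem mass tag batches would defeat coverage, so there I'd compare intensities against same-batch negatives.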